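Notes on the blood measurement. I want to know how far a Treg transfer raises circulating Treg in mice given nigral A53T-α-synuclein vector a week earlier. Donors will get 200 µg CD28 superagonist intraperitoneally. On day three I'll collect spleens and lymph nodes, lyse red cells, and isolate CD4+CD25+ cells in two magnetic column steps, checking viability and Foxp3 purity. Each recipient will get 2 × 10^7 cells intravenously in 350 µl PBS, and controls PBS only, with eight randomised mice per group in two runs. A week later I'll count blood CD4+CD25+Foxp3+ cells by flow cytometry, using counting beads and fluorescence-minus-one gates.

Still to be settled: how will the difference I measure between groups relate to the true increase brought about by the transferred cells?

I'm using a gate established on resting mouse Treg, which relies on stable Foxp3 and accessible CD25. Do superagonist-expanded cells qualify? They start out strongly positive for both. CD25 should settle after transfer, but in recipients with normal lymphocytes and IL-2, most should remain within the gate. The isolation label should also have turned over after a week, so I don't expect it to mask staining. Counting all CD4+Foxp3+ cells in the same files would reveal any shortfall.

Could carried-over superagonist expand the recipients' own Treg? Free antibody is washed away through lysis and two columns. Allowing roughly 30,000 bound molecules per cell, 2 × 10^7 cells carry about 0.15 µg, under a thousandth of the donor dose. I'd expect to need tens of times more for appreciable expansion.

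So I expect the difference between groups to be a fair estimate of the true net increase in circulating Treg at one week, with beads giving cells per microlitre. It will represent only a small fraction of the injected cells, because most enter tissues or die. I'd need a congenic marker only to divide that increase into donor cells and any host response.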